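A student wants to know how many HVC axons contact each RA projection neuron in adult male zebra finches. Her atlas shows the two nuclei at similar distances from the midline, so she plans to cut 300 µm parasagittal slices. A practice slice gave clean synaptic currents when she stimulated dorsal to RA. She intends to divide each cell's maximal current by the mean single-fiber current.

**Do the atlas and the clean responses justify her plane?**

No. Axons can leave a plane containing both nuclei, and the survivors still respond, so she risks undercounting.

**How should she cut?**

She should glue each hemisphere, medial face down, to a ramp of about 26°, with the dorsal edge downhill.

**How can she tell whether this helps?**

Evidence for the angle is thin, so she should cut one hemisphere flat and one tilted in pilot birds. Larger maximal evoked currents with similar single-fiber currents indicate more surviving inputs.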